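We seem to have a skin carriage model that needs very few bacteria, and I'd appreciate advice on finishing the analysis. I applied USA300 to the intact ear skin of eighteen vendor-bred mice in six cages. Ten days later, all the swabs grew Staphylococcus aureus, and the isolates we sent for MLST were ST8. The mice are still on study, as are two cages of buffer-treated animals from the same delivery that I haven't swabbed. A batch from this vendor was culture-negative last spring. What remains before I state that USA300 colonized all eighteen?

You still need to show that those colonies descend from your stock. Vendor mice sometimes carry resident ST8 S. aureus, which looks identical to USA300 at the seven MLST genes. A carrier may resist your inoculum and go on yielding its own strain, so eighteen positives are compatible with anything from zero to eighteen successes. Last spring's batch cannot vouch for this one.

1. Resample the ears, and take nasal and fecal cultures, including from the buffer group. Keep those controls in their own cages and save all isolates. Positive controls would warn of another source, although negative ones would not clear the other cages.
2. Pick fourteen colonies at random from each ear culture. That finds a strain forming a fifth of the population roughly 95% of the time. For another frequency f, choose n colonies to make the miss probability, (1 − f)^n, small enough.
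3. Compare their spa repeat sequences with those of the stock and any control isolates. This comparison matters most, because residents can share ST8 yet differ in spa type.
4. Since this delivery had no baseline screen, confirm spa matches by whole-genome comparison or a validated strain-specific marker. Make sure the assay distinguishes any residents you find.
5. State how many of the eighteen carry confirmed inoculum. For burden, multiply each swab's total CFU by the share of typed colonies that match.
6. Look for whole cages of mismatches, which suggest earlier carriage. Your dose could still work in mice without residents.
7. From now on, take nasal and fecal cultures from every delivery before inoculating, bank the isolates, and set carrier cages aside.

This problem has been observed only incidentally, so I can't give you the odds that it affects your mice. Your typing will answer that. Meanwhile, describe them as carrying ST8 S. aureus whose source is not yet established.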